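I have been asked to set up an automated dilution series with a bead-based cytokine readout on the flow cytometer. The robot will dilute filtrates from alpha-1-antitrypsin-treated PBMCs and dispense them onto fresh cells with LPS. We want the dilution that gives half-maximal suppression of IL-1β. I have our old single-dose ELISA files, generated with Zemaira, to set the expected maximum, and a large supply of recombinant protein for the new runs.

The expected maximum comes from Zemaira, but my curve would come from recombinant protein. That matters more than the new instrument. Zemaira undergoes reduction during purification, leaving Cys232 free, and suppression follows that thiol. If our recombinant material is thiol-poor like Prolastin, I will probably get a flat line with no midpoint. ATP data cannot help me choose, because oxidized protein is the active form there.

Before programming anything, I'll buffer-exchange both proteins and run a fluorescent thiol assay. Blank-corrected thiol concentration divided by 77 µM gives thiols per molecule at 4 mg/ml.

Then I'll expose PBMCs to that dose for 30 minutes without serum, filter at 3 kDa and read thiols straight away. I'll test undiluted filtrates within donors, using 1 µg/ml LPS for six hours, alongside untreated-cell, oxidized-protein and cell-free protein filtrates.

The evidence is sparse and offers no pass mark, so active Zemaira will be my benchmark. If the recombinant filtrate leaves secreted IL-1β unchanged, it becomes my comparator and I'll build the curve with thiol-rich material.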